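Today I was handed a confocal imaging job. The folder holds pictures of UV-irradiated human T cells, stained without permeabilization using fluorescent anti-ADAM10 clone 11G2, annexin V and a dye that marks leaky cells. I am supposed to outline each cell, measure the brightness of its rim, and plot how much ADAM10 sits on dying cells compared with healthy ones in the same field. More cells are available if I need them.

A quick plot would label every dark rim as lost ADAM10, although the protein might still be there. This clone hardly stains apoptotic T cells even when ADAM10-dependent shedding is climbing. Exposed phosphatidylserine probably tips its binding site toward the membrane, which would fool a microscope as readily as a cytometer.

What I need most is a second way to see the protein. I will repeat the staining on cold, unfixed cells, with a parallel antibody against another extracellular epitope. That one might also be obstructed, so it must be blank on knockout cells and agree with surface biotinylation. For that check, I will biotinylate equal numbers of intact, annexin-sorted cells on ice and probe the streptavidin pull-down for mature ADAM10 on a denaturing blot.

Then I will exclude leaky cells and divide background-subtracted apoptotic rim intensity by the live equivalent for each antibody. If only 11G2 collapses, I will favor masking. If both drop similarly, I will favor real loss and image prelabeled ADAM10 to look for internalization. I cannot assume abundance is unchanged. Today's plot gets the label "11G2 epitope accessibility."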